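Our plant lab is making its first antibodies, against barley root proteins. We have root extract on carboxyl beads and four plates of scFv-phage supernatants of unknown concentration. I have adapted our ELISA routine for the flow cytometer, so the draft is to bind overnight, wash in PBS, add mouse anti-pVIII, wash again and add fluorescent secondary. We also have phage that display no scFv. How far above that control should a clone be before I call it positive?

Twofold is a reasonable, if arbitrary, choice, but no cutoff works unless background is similar across your titres. With your draft, a concentrated nonbinder may leave enough phage adhering to the beads to pass.

Try dropping your first wash. When the overnight incubation ends, bring the whole mixture to 1 µg/mL anti-pVIII and give it an hour on a shaker at room temperature. Then collect the beads, rinse once in PBS and use about 4 µg/mL secondary. ELISA training says that unbound phage will steal your antibody. Here that probably helps, as they carry off the excess while leaving enough to reveal binders.

I would not promise this for barley, because it comes from a single system and its effect on sensitivity is unknown. Dilute your control to 10^8, 10^9 and 10^10/mL, stain replicates both ways, and pick the procedure that drifts and scatters least. If you favour detergent washes, test those alongside. Include a real binder if you can get one.

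Use the average geometric mean across those dilutions as your denominator, then titre and sequence the hits and try them on root sections.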